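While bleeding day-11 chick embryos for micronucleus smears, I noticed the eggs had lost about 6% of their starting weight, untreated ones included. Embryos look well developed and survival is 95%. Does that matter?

No, that's normal. Eggs lose water through the shell throughout incubation, typically 0.5 to 0.7% of their starting weight a day, or around 11 to 13% by day 18. Your 6% at day 11 is on track, and well developed embryos with 95% survival tell you the conditions suit them. That water loss is what enlarges the air cell, and it gives you no reason to doubt the micronucleus counts.

Score the smears as planned and leave the incubator settings alone. Raising the humidity to stop the loss wouldn't help, as embryos also do poorly when they lose too little.

Since you already have the weights, they make a handy baseline for future runs:

1. Weigh the same ten or so untreated eggs at setting, on day 8 and on day 11, and record the mean loss with the temperature and humidity.
2. Expect roughly 5 to 8% by day 11. Individual eggs vary with size, shell quality and flock age, so go by the mean.
3. If a later batch falls well outside that range, check the humidity with a separate hygrometer, raising it for excess loss and lowering it for too little. If only the dosed eggs lose more, check the seal over the dosing hole.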